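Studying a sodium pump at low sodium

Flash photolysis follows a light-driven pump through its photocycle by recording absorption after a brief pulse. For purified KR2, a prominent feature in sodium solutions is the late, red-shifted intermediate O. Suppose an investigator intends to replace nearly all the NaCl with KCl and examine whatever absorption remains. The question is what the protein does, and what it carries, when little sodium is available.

The design needs a potassium-free sample with the same residual sodium and pH, because a replacement salt can contribute a signal of its own. For KR2 in detergent at pH 7.2, O is almost invisible in 1 mM NaCl but gives a small signal once 110 mM KCl is present. Laboratories report differing results, so check each preparation. Record in 1 mM NaCl and 50 mM Tris-HCl, pH 7.2, with and without 110 mM KCl, and compare amplitudes. Determine the transported ion separately, for example by voltage clamp of cells expressing membrane-targeted eKR2, since O is no measure of pumping.

Is this certain to explain the remainder? The pair can be relied on to show how much signal depends on adding KCl, but it cannot supply the reason. For that, it is worth trying an equal concentration of N-methyl-D-glucamine chloride, whose cation is not transported, at matched sodium, pH, protein and flash energy. Reproducibly greater O in KCl would suggest cation specificity. Whenever the remainder matters to the argument, put the potassium-free sample in the design from the start.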